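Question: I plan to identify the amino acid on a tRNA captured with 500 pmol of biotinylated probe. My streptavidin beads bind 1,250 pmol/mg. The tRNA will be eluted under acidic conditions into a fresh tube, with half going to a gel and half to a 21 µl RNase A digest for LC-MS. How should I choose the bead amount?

Best answer: A capture step feeding a tiny reaction raises the question of overshoot, since an excess that helps one stage can hurt the next. When tRNA is digested directly on beads, surplus beads can cost most of the signal. They probably hinder the enzyme, or perhaps retain the released product.

Either route needs beads in the digest, and your RNA moves to a fresh tube first. Neither the enzyme nor the acyl-adenosine will ever meet them.

So size this like any ordinary pull-down. Your probe needs 0.4 mg at the rated capacity. Add your customary safety margin, then wash, elute and digest as planned.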